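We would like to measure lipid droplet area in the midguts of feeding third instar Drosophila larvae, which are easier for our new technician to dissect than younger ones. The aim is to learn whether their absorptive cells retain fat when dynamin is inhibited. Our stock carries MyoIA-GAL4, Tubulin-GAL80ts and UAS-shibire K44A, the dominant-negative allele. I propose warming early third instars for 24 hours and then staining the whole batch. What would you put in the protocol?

I would compare an early and a late harvest before committing the batch. In second instars, inducing K44A in absorptive cells fills most of the posterior midgut with droplets within 6 hours, yet they are nearly absent at 24. Whether third instars do likewise is unsettled. If they do, your schedule could persuade you that they never retain fat.

1. Rear the experimental stock and driver-only controls at 18°C on the same food. Choose larvae young enough to remain in the feeding stage throughout the test.
2. Dissect some of each genotype before warming to provide a baseline.
3. Transfer the rest to prewarmed food at about 29°C, handling both genotypes alike. Add a food dye so that you can see who is eating.
4. Dissect at 6 and 24 hours. Stain every set, including the baseline, with Nile red, and image the posterior midgut at fixed settings.
5. Compare droplet area between genotypes at each time. If larvae have stopped feeding, do not assign subsequent differences solely to lipid transport.

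Let the pattern set your schedule. Should only the K44A guts fill and then empty, harvest near 6 hours. Should they still exceed controls at 24 hours, your original schedule is usable. If controls follow the same course, look into temperature, food and larval stage, especially the approach of wandering. If no loading appears, add 3- and 12-hour samples and check that the transgene is expressed.

For the full experiment, space the transfers to match your technician's dissection speed, so that every larva spends equally long in the warmth. Stain a few siblings at each harvest to confirm loading. Run the pilot first, and assign the main batch to the time at which K44A guts clearly hold more fat than their controls.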